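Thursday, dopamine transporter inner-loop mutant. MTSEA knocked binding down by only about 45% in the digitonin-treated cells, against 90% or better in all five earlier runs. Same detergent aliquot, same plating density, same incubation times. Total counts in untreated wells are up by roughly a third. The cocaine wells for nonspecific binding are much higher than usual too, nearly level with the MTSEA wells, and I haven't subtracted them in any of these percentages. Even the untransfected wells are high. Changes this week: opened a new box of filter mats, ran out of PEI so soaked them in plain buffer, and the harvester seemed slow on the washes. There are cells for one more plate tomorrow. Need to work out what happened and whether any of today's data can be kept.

My best bet is radioligand sticking to the filters because I skipped the PEI, with slow washes adding to it. High counts in cocaine and untransfected wells point to background, and MTSEA wells nearly level with cocaine mean the block was probably close to complete.

I'll recalculate inhibition as 1 minus (MTSEA minus cocaine)/(untreated minus cocaine), and treat the five earlier runs the same way. I'll also compare specific counts. Background near half of today's total implies they fell too, perhaps through dissociation during slow washes. If replicates are tight, today's run stays as flagged qualitative support, but out of the pooled numbers.

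Before using the last plate, I'll borrow PEI and soak mats in 0.3% for 30 to 60 minutes, then check the harvester's vacuum, seals and lines. I'll filter radioligand without cells through new mats with and without PEI, plus an old mat if any remain. If PEI restores the blank, that settles it. If only the old mat is clean, it's the new box. If all stay high, I'll recheck the washes and then the radioligand.

Once blanks are normal, I'll repeat with untreated, MTSEA, cocaine and untransfected wells, using fresh MTSEA and fast, ice-cold washes. If they aren't, I'll pellet and rinse the samples instead of filtering, or hold the cells another day.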